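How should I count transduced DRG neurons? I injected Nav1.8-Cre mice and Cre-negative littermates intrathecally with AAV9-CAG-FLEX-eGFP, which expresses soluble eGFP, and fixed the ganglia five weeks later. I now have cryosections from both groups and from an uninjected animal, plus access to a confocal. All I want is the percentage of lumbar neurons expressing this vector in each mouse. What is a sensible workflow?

Most people would stain for GFP and a neuronal marker and count the labelled cells, and that is the right choice here.

Antibody counts become doubtful when each neuron contains very little protein, as can happen with a tag fused to a membrane channel such as GluCl after intrathecal AAV. That calls for in situ hybridisation against the tag's mRNA. Your vector makes soluble eGFP from CAG, which normally builds up throughout the cell body and stains clearly.

Stain all groups together with anti-GFP and anti-NeuN, and keep the confocal settings constant. Use the uninjected sections to establish background, then apply one cutoff throughout. As you image, confirm that positive cells stand apart from their neighbours. Outline about 300 or more neurons per mouse, on sections spaced to avoid counting a cell twice, and divide the GFP-positive number by the total. Count the injected Cre-negative littermates too, and report their value as leak. Your positives should be mostly small to medium neurons, as expected for this driver.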